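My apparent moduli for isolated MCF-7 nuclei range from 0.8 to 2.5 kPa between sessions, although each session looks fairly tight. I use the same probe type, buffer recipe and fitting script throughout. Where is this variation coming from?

My best bet is the state of each nuclear preparation, with calibration second. Tight sessions point to something shared by every nucleus that day, and threefold is more than calibration alone usually explains.

1. The preparations may differ. Detergent exposure, confluence and time since isolation all affect mechanics. Fix the harvest density, time the lysis exactly, and measure within a set window, such as 30 to 120 minutes after isolation. Keep storage history the same too, since nuclei frozen in concentrated glycerol can stay shrunken back in their usual buffer and may read stiffer. If some sessions used frozen stock, compare size and modulus in fresh and thawed halves of one preparation.
2. The buffer in the dish may differ despite the recipe. Chromatin compaction is very sensitive to magnesium and polyamines, so EDTA carryover or evaporation matters. Use aliquots from one batch, exchange thoroughly, and keep volume and temperature constant.
3. Deflection sensitivity may be off. A 10% error becomes about 20% in a thermal spring constant and also distorts indentation depth. Calibrate each lever in air, then remeasure sensitivity on bare glass after 20 to 30 minutes in buffer and whenever the laser moves.
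4. Contact geometry may vary. Probes of one type differ in radius and pick up debris, while strongly attached nuclei flatten and read stiffer. Check the radius, standardise coating and settling time, and fit to a fixed depth of about 10% of nuclear height at one speed, using each nucleus's own dimensions.

Start with your existing data by plotting session medians against spring constant, sensitivity, individual probe, storage history, and nuclear diameter or height. Tracking with calibration values or probe implicates the instrument. Smaller, stiffer nuclei suggest compaction, whereas flatter, stiffer ones that are no narrower suggest adhesion.

Next, measure a polyacrylamide gel of about 1 to 2 kPa, stored hydrated, at the start of each session. If it shifts with the nuclei, the problem is the measurement. If it holds steady, compare two independent preparations on one day with one probe to confirm a sample effect.

Some scatter will remain, perhaps 20 to 30%. Run a control alongside every treatment, compare within sessions, and count preparations as your replicates.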